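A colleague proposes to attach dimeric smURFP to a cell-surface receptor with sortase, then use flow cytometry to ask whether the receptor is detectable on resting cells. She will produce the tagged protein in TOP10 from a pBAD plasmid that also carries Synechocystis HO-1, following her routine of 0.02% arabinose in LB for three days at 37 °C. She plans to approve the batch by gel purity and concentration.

Only smURFP chains holding biliverdin give a signal, and strong induction can make them a minority even alongside HO-1. Sortase will attach empty chains too, so a scarce receptor could appear absent. Dropping to 0.002% arabinose can take loading from around one fifth to around nine tenths, though the evidence is sparse and her tagged construct could differ. She should first purify small batches at both doses and compare yield and A642/A280, a relative measure of loading. If the lower dose raises the ratio and supplies enough protein, she should label with that.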